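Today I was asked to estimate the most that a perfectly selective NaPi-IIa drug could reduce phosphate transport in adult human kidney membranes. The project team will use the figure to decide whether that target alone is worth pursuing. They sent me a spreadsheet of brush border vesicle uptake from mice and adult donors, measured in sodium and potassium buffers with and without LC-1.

The ceiling is the NaPi-IIa share, and this spreadsheet cannot give it to me. LC-1 was published against human NaPi-IIa, but it shuts down NaPi-IIb and NaPi-IIc as well. If I used its effect, I would promise some 20–40 percentage points more than a selective drug could deliver. The mouse columns offer no reassurance, because mouse vesicles have hardly any NaPi-IIb/c activity.

I will relabel the existing result as total SLC34 activity and request matched vehicle, BAY-767, and LC-1 runs. Subtracting potassium from sodium uptake gives me V, S, and P, respectively. Since BAY-767 is selective, my ceiling is 100 × (V − S)/V. A broader drug could additionally reach the NaPi-IIb/c portion, 100 × (S − P)/V, leaving 100 × P/V outside the family.

I also need titration curves, because unsaturated BAY-767 would make our target look too weak. Human evidence is sparse, so I will show individual donors by age and sex, and explain that a vesicle ceiling does not measure a patient's response.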